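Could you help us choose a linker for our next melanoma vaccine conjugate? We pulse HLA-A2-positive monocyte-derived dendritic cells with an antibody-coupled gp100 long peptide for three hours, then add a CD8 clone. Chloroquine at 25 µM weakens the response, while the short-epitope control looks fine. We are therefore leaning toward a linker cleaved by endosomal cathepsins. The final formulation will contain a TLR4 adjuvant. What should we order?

Hold the order until you know the route with adjuvant present. That chloroquine exposure can itself lower surface HLA-A2. Your control can miss this, probably because plentiful short peptide saturates the clone anyway.

First, stain HLA-A2 after every inhibitor, matching your assay's dose, timing and activation state. For each donor, calculate (drug fluorescence − background)/(vehicle fluorescence − background). Also dilute the short peptide until its response matches the conjugate's, and retest the drug there. If HLA-A2 falls, your chloroquine result cannot justify a cathepsin linker.

Next, test 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, from 30 minutes before the pulse until its end. Run everything with and without adjuvant added alongside antigen, since TLR4 stimulation can make the same conjugate proteasome-dependent. Interpret only treatments that preserve HLA-A2 and viability. If both proteasome inhibitors reduce presentation, confirm cytosolic processing by TAP blockade.

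Evidence for the HLA-A2 loss and the route change is limited, so let your own adjuvanted cultures guide the linker shortlist.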